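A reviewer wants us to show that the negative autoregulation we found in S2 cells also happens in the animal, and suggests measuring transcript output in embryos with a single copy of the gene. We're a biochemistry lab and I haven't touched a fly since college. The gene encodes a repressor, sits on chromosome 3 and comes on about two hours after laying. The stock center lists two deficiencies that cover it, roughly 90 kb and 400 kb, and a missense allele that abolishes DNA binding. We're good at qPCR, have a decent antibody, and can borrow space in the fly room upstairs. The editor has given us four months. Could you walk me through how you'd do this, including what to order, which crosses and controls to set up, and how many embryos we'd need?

I'd use single-embryo RT-qPCR to compare deficiency heterozygotes with their wild-type siblings. Without feedback you expect half the transcript, so significantly more indicates compensation.

1. Order both deficiencies, the missense allele and w1118 controls now. Lead with the 90 kb deletion, which removes fewer neighbors, and use the larger as confirmation.
2. Cross each stock to w1118 and keep sons lacking the balancer chromosome's visible marker. This takes about ten days at 25°C. Ask upstairs for help with markers and collecting virgins.
3. Cage about 40 sons with 100 w1118 virgins. Half the embryos will be carriers, and all have wild-type mothers. Deficiency mothers may load their eggs differently, which can distort apparent compensation even for a zygotic gene. Check by also crossing virgin 90 kb carriers to w1118 males. If the ratios differ, report both and rely on the one from carrier fathers.
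4. Discard the morning's first plate, collect for 30 minutes, and age to peak expression, found with a pilot spanning two to four hours.
5. Extract RNA and DNA from each embryo, genotyping by copy-number qPCR or, for the missense allele, sequencing. Include no-RT controls, two reference genes and an early zygotic staging transcript.
6. Aim for 30 embryos per genotype across three collections, enough to distinguish about 0.6 from 0.5 at 25% variation.

Also intercross missense carriers. Increased transcript in homozygotes ties repression to DNA binding, even if compensation is weak. Use your antibody to confirm protein is present at your chosen stage.

Allow six weeks for stocks and pilots and six for measurements. If maternal RNA masks the signal, use intronic primers.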